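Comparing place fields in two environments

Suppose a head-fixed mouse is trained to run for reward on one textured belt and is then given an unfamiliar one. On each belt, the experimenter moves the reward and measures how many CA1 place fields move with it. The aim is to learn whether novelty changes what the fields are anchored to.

The unfamiliar belt is also the second belt, so this comparison cannot isolate novelty. In one such preparation at least, fields favour the reward on the second belt and still do so once it is familiar. The outcome is not uniform across laboratories, so first look for the shift in a few of your own mice.

If it appears, give a separate group equal fixed-reward training on each belt, about 700 laps, before testing the second. Analyse the belts separately. Where the shift remains, report a lasting second-belt difference and do not credit novelty alone.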